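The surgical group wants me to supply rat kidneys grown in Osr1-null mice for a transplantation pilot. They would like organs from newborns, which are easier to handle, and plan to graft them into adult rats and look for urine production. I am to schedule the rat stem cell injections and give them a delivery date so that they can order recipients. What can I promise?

I cannot promise newborn organs. These hosts make kidneys only when rat cells exceed about 30–40% of the tail, and embryos with abundant rat cells are lost by around E14.5, presumably through heart defects. I cannot say exactly how much chimerism is fatal, but waiting for delivery might cost me every usable donor and persuade the surgeons that the kidneys never formed.

E13.5 does provide rescued kidneys. At that age I will log viability, genotype and kidney number, run each tail through the cytometer, and plot number against rat fraction by genotype. If no nulls clear the threshold, I need stronger chimeras before judging feasibility.

Some kidneys will go to species-specific RT-qPCR. I expect Six2 and Ret to be overwhelmingly rat, with mouse Foxd1 remaining, so the surgeons should plan for mouse stroma. Others will spend five to seven days on filters before WT1, PAX2 and LTL staining, which shows early differentiation without demonstrating urine production.

I will offer E13.5 rudiments and ask the group to order recipients once I have confirmed that supply.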